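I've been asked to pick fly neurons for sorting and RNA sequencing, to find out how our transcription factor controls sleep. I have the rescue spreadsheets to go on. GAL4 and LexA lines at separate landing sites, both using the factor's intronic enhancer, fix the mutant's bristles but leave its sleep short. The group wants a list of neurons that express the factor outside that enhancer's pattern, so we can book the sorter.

That list could exclude exactly the neurons we want. The intronic fragment might shorten sleep by itself, hiding a successful rescue while bristles recover. Switching activator and landing site never removed it.

Before choosing cells, I'll record sleep for each driver in otherwise normal flies, with no effector and the same copy number, beside background-matched noncarriers. Short sleep there would make the failed rescues uninformative. I'll also rescue with an unrelated enhancer, confirmed to overlap these neurons and leave sleep alone, keeping our fragment out entirely. If sleep returns, that driver's factor-expressing neurons become my sorting candidates.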